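An assay has inputs besides the activity it reports, and a treatment can change those too. I have been reading about ACAT, an enzyme that attaches fatty acids to cholesterol. While it is inhibited, cholesterol builds up beside it. Remove the inhibitor and product surges, flattering the enzyme's recovery. The solution is to assay extracts with a fixed excess of cholesterol. What I take from this is to be wary whenever treated cells supply their own substrate.

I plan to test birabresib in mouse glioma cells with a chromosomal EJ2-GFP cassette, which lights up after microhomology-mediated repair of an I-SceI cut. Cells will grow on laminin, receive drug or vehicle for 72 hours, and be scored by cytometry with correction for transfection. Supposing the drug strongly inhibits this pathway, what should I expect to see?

My substrate also lives in the treated cells, so output could change independently of repair capacity. The cassette corresponds to cholesterol, and GFP to the product. In a glioblastoma EJ2-GFP line, this BET inhibitor yields GFP without I-SceI. Extra breaks from collisions between transcription and replication would make the analogy close, but that idea is untested. For mouse cells I can only suspect that the drop will be too small, or absent, tempting me to call the pathway spared.

I'll include drug and vehicle without nuclease for the same 72 hours, and repeat that for any new drug or reporter. If background goes up appreciably, I'll provide a defined substrate before interpreting anything. Unlike the ACAT remedy, mine keeps the cells whole. I'll pretreat for two hours, transfect pre-cut, non-replicating plasmids, and compare their 24-hour signal with that of intact plasmids under each treatment.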